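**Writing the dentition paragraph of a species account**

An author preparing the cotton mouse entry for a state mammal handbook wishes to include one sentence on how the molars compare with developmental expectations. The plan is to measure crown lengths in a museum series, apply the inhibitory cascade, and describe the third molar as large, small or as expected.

Molar size data arise when someone reduces a solid crown to one number, commonly its length or its length multiplied by its width. Only the second number responds to changes in width along the row. In the cotton mouse, this choice reverses the description: the third molar is larger than predicted by length and smaller by area. With neither shown to be the better measure, an unqualified "large" would mislead.

Take the greatest length and width of each molar in complete rows. Using the same specimens both times, compare M3/M1 with 2(M2/M1) − 1 for lengths and then for areas, numbering the molars from the front. Record the direction each time. Specify that area means length times width, because a rectangle might overstate some crown shapes more than others, and the reversal has yet to be shown for traced outlines.

If the series follows the known pattern, the entry should read, "The third molar is longer than the inhibitory cascade predicts, but smaller than predicted in length-times-width area."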